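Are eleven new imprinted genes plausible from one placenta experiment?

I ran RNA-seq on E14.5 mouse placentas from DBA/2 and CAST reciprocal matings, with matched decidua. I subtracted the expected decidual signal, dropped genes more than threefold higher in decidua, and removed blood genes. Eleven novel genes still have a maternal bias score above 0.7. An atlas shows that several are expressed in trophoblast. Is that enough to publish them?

You can publish them as maternally biased in tissue, but you haven't yet shown that trophoblast prefers either allele.

Your subtraction and threefold filter both treat the stray maternal cells as typical decidua. The ones that actually stay on a placenta come from the narrow zone touching invasive trophoblast, and their specialized transcripts get swamped in a whole-decidua library. Those genes slip through, and they look maternal in both crosses. The effect can be large: at 5% contamination, a biallelic gene sixteen times more abundant in the attached cells than in the whole sample gets 80% of its RNA from them and reads 90% maternal.

The atlas doesn't settle it, since both sides of the boundary often express the same gene. Use spatial data or in situ hybridization to check the maternal side specifically. Then test fetal bias itself, either in cultured trophoblast or by transferring embryos into mothers whose alleles you can distinguish from both parents' at these genes. Some may prove imprinted, but keep all eleven out of imprinting analyses until then.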